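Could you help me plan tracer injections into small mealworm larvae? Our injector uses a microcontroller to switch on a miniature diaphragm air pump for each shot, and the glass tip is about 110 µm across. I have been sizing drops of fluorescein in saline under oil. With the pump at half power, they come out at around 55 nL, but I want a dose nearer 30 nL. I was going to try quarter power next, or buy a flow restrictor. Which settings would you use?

Go up to maximum pressure and try 10 ms with the bare needle. Liquid probably emerges only once the starting pump overcomes surface tension at the tip. Weak settings need longer pulses to do that dependably, which can roughly double your smallest repeatable dose.

Stay at maximum and trim 1–2 ms at a time, sizing several drops per step from their diameters (V = πd³/6). When shots fail or scatter jumps, return to the last stable duration. Your target is plausible, but rigs differ, and larval backpressure requires its own pressure and duration sweep.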